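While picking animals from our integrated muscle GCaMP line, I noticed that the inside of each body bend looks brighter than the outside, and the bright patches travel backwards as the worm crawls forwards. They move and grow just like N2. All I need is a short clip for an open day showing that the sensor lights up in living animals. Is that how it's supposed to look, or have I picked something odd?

That's how it should look. Body wall muscles contract on the inside of each bend, so calcium and GCaMP fluorescence are highest there while the relaxed side stays dim. The bends pass from head to tail during forward crawling, and the bright patches go with them. With normal movement and growth too, you have a good line to film.

Put a few young adults on a fresh plate with a very thin lawn or no food, which keeps the background low, and give them a minute to settle. Use the GFP filter set on a fluorescence dissecting scope, zoomed so that a worm spans about a third of the field. Start at 30 to 50 ms exposure and around 20 frames per second. Turn off auto exposure and set the brightness so that the strongest bends just avoid saturating, or you'll lose the contrast between the two sides.

Record 20 to 30 seconds from several animals and loop the best stretch. Blue light makes worms speed away, so keep it modest and start recording before you open the shutter. If you can, touch one gently on the head with an eyelash while filming. It will reverse and the bright patches will run the other way, which is an easy thing for visitors to spot.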